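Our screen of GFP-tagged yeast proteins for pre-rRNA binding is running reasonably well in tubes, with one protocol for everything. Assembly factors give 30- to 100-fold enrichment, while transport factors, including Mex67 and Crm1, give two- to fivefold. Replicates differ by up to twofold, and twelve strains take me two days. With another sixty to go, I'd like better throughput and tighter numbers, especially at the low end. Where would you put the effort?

I'd put the effort into a 96-well magnetic bead workflow with good normalisation, since uneven washing and timing are likely sources of scatter.

- Grow cultures to the same OD and bank frozen pellets, then process 24 to 48 at once with a multichannel, using 30 to 60 minutes of binding and timed washes.
- Put three untagged controls, a nuclear GFP control and one strong and one weak positive on every plate. Noisy background can dominate small ratios.
- Add a foreign RNA spike before extraction, measure by RT-qPCR and calculate percent input before fold enrichment.
- Screen in biological duplicate on separate plates, then take weak candidates to four replicates, analysing log values.

Before scaling up, split one lysate into four IPs. If those agree, your scatter comes from growth or lysis, and otherwise from the IP or readout.

The transport factors probably also need their own protocol, because their binding is transient and Crm1 can lose pre-ribosomes in Tris/acetate/magnesium/Triton buffers that suit assembly factors. Spend one pilot on Mex67 and Crm1, comparing your current method with a 20-minute binding and with mild formaldehyde crosslinking (try 0.1 to 0.5% for 10 minutes). For Crm1, also try binding and washing in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, with protease and RNase inhibitors. This can recover its pre-rRNAs without added Ran, so keep 2 µM RanQ69L-GTP in magnesium buffer as a fallback. Give each condition its own untagged control, and check the winner on other transport factors before switching the whole group. Until then, treat twofold enrichment as unresolved.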